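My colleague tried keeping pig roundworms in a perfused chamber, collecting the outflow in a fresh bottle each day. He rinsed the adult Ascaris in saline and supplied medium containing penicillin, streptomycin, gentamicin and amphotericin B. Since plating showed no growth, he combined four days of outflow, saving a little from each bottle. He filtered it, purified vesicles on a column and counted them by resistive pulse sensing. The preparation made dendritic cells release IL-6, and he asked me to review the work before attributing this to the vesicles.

The attribution is premature because nothing here excludes mycoplasma. It can arrive with the worms whether they live in a flask or a flowing chamber. It has no wall for penicillin to attack, often tolerates streptomycin and cannot be assumed to yield to gentamicin. Routine plates generally miss it, and neither filter nor column reliably removes it. It could then register as pulses and provoke IL-6 through TLR2, to an unknown extent.

He should run mycoplasma PCR on the saved samples and list their status as unknown meanwhile. I recommend repeating the work as follows, giving priority to the first three steps.

1. Make a wash of 0.9% saline with 10 µg/mL ciprofloxacin, 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B. At 37 °C, give four quarter-hour washes and then three hour-long washes, replacing the liquid between them.
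2. Perfuse a sterilised chamber with serum-free RPMI carrying half those concentrations. Every daily reservoir must contain the 5 µg/mL ciprofloxacin.
3. Test every bottle by mycoplasma PCR or a luminescence kit, and plate it too. Only bottles negative on both may be combined.
4. End the run after three days, as these worms tend to deteriorate on the fourth. Confirm comparable activity across days before pooling routinely.
5. Assay the purified material for endotoxin, which is a separate problem and says nothing about mycoplasma. Multiply the stock concentration by the fraction of well volume added to obtain the cells' exposure.
6. Run wells with vesicles only, with vesicle-depleted fractions and with processed outflow from an empty chamber.

He can keep his column, since the separation method makes little difference, but should label his counts as particles. The ciprofloxacin recommendation has a narrow evidence base, and the drug might itself affect vesicles. Chambers run with and without it would let him check contamination, motility and vesicle activity.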